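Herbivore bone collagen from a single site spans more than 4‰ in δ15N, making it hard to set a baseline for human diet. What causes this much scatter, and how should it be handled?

A 4‰ spread is common, and usually reflects real differences in what the animals ate and where. I'd split the data by species, age and phase before averaging anything. The likeliest causes, roughly in order, are these:

1. Animals fed in different places or on different plants. Manured fields, wetlands, salt marsh and dry ground can raise δ15N, while legumes and woodland browse tend to lower it. Compare wild with domestic species, and check δ13C for matching groups. In dry grassland, wild C4 herbs can be higher in δ15N than neighbouring C3 plants, so both values can rise without manuring. This doesn't hold everywhere, so check for the same trend in local wild herbivores.
2. Young animals are included. Suckling adds about 2 to 3‰, so use adults for the baseline.
3. Several periods are pooled. If values track phase, match each human group to contemporary fauna.
4. Some samples are degraded or misidentified. Exclude collagen with C:N outside 2.9 to 3.6 or yields below about 1%, and check doubtful fragments with ZooMS.
5. Some livestock were imported. Sulphur or enamel strontium isotopes can help identify them.

Keep the scatter that remains. Aim for ten or more adults per main food species, weight the species by their likely dietary contribution, and carry the SDs into a mixing model, allowing 3 to 5‰ for trophic enrichment. Measure charred grain if you can, because manured cereals can mimic meat eating.

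If conclusions change between low and high baselines, report relative differences among people instead of dietary percentages.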